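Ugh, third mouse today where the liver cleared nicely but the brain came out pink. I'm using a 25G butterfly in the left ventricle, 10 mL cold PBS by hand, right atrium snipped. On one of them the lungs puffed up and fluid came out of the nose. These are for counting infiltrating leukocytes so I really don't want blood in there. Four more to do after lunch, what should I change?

Change needle placement first, then volume. Puffed lungs and nasal fluid usually mean the tip reached the right ventricle or left atrium, or the pressure was too high. The liver can clear even when the brain is poorly perfused.

1. Enter at the apex, aim towards the aorta and advance only 2 to 3 mm. A tubing sleeve on the needle makes a good depth stop. Hold or clamp it steady.
2. Give 20 to 30 mL at about 5 mL/min, using a pump if available.
3. Start while the heart is still beating, with a bubble-free line and the right atrium well open. Add 10 U/mL heparin or 2 mM EDTA to calcium-free PBS.
4. Watch for the forepaws and tongue paling. If the lungs swell, stop, withdraw slightly and restart more slowly.
5. If the head stays pink and you only need brain, clamp the descending aorta.

If you have the antibody and your protocol allows it, inject 2 to 3 µg of fluorescent anti-CD45 intravenously three minutes before euthanasia, then stain with a different CD45 colour. This lets you gate out intravascular leukocytes even after a poor perfusion.

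Flag the three pink brains, since blood may inflate their counts, and note their groups so the method change isn't mistaken for a treatment effect.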